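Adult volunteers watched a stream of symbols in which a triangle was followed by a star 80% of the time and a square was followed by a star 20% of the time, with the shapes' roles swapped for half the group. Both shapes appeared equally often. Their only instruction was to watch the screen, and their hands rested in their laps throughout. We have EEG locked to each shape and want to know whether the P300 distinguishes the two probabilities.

Use the ordinary high-minus-low subtraction. In speeded tasks, if people prepare a response on a fraction p of high-probability trials, adding amplitude A, the difference is D = K + pA, where K is any other cue sensitivity. Separating those terms calls for matching response times and comparing fast with slow trials. These viewers had no response to prepare, so p = 0 and D = K. Compute each person's parieto-occipital difference at 300–600 ms and test the group mean. Cue-P300 findings vary between labs, so check the confidence interval before claiming an effect.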